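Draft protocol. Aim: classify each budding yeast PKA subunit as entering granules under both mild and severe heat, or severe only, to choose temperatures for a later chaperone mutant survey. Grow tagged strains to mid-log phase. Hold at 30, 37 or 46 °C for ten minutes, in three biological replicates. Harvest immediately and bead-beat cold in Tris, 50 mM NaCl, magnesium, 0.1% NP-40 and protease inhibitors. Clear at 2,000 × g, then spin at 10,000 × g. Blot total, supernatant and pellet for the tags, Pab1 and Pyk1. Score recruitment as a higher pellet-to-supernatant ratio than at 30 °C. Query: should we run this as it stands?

What does this protocol assume? It assumes that a granule in the cell becomes a pellet in the tube. Most people would accept that for heat stress. At 46 °C, I would too. Severe heat makes stable assemblies that survive lysis, and Pab1 should shift clearly.

But could a subunit enter granules at 37 °C and still stay in the supernatant? I think it could. Assemblies formed under mild stress can be small, liquid-like and weakly held together. Bead-beating dilutes their components enormously, and they may dissolve during the spins. Even survivors may be too small to pellet at 10,000 × g. Do cold buffer and low salt prevent this? They may preserve some interactions, but nothing here fixes the granules in place.

Would the controls reveal the loss? Pyk1 reports soluble contamination of the pellet. Pab1 confirms recovery of sturdy granules at 46 °C. But Pab1 may shift little at 37 °C anyway. A blank result there would look entirely reasonable, and three replicates would simply repeat it.

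Are other risks as serious? The clearing spin could remove large aggregates, but the total sample helps expose major losses. Tags can encourage aggregation, though the 30 °C baseline partly covers that. Neither bears so directly on your classification. A subunit forming fragile granules under mild heat and stable ones under severe heat would be scored as severe only. You might then drop 37 °C from the chaperone survey for the wrong reason.

So I would not run it as it stands. I cannot say which subunit would be affected, but I judge the risk substantial. Make one addition: image fluorescently tagged subunits in live cells held at each temperature for the same ten minutes. Classify granule entry from those images, and use pelleting to describe stability after lysis. Foci without a pellet shift at 37 °C should keep that temperature in the survey.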